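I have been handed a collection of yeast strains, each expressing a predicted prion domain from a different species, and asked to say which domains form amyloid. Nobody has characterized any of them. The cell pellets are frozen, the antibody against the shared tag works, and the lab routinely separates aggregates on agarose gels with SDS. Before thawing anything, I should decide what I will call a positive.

My instinct is to look for a smear that vanishes on boiling. But that describes the well-known prions, and I have no reason to assume these domains match them. A sturdier amyloid could remain partly polymeric after heating, or fail to enter the gel until heated. I would be rejecting candidates for being too stable.

I cannot simply boil the lot either, because I would lose the heat-sensitive ones. So I will clear gently, add SDS to 1%, and prepare matched aliquots, one unheated and one boiled, for about 7 minutes each.

I will read each pair as a unit, and a polymer smear anywhere in it earns a positive call. A blank unheated lane does not cancel a boiled smear. Two lanes with only monomer mean I detected no amyloid in this strain, while two empty lanes send me back to expression, clearing and transfer.

I need a heat-sensitive control to collapse before I trust any surviving smear. Since the precedent for these odd patterns is narrow, I will also look for thioflavin T staining in cells.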